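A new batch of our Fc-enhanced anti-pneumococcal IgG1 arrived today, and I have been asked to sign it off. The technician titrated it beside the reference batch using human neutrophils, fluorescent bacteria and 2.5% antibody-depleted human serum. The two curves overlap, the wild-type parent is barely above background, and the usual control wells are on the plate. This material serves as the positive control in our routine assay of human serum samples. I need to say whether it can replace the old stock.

That flat parent curve would worry me if someone were using it to plan a mouse experiment. Wild-type IgG1 can be considerably more active with mouse complement, so a mutant's lead in human serum may shrink in animals. For that purpose I would want curves in 2.5% recipient-strain serum, with a matching heated control.

But this batch will be a control in human serum, which is what it was tested in. Nothing is being carried across species, and mouse serum would add nothing to the decision.

I will do the ordinary review. The no-antibody and irrelevant-IgG1 wells should be low, and serum heated at 56°C for 30 minutes should lose the complement-dependent signal. I will then choose an uptake level on the rising part of the curves and divide the reference concentration by the new batch's concentration at that level. Comparing plateaus could hide a loss of potency. If the ratio is within our usual limits around one and the replicates agree, I will release the batch.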